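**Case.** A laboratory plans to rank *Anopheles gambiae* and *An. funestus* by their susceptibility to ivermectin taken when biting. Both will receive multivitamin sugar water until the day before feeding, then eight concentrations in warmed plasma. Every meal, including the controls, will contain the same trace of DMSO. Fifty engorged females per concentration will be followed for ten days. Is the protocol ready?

**Analysis.** Solvent toxicity is already covered by the matched controls.

Less secure is the assumption that a ranking made under convenient conditions will hold under natural ones. Even related organisms can react differently to a change of medium or diet, and a change confined to drug response leaves untreated groups looking healthy.

Here the conveniences are plasma and continuous supplements. Relative to whole blood at the same ivermectin concentration, plasma lowers mortality in *An. dirus* and raises it in *An. minimus*, for no established reason. Extended vitamins raise the LC50 detectably only in the former. If the proposed pair also diverge, their difference could be exaggerated, hidden or reversed.

**Decision.** The protocol needs revising, because even the direction of the plasma bias cannot be transferred between species. Use fresh whole blood, and accept plasma only after comparing both meals at matched, partly lethal concentrations in each species. Restrict the supplement, 5% syrup with 5% sucrose, to the first 48 hours of adult life, and follow it with 10% sucrose. Confirm against separately caged, sucrose-only females from the same cohort that this keeps baseline mortality low without materially moving either LC50.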